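Dear student,

One extra phosphate can hide a peptide. In mass spectrometry of peptides crosslinked to RNA, software finds only the RNA remnants it is told to expect. The commonest remnant can carry two phosphates instead of one, possibly through breakdown of a larger piece, and so goes unreported. Any narrow detector can make an unexpected form look like nothing at all. That brings me to your plan.

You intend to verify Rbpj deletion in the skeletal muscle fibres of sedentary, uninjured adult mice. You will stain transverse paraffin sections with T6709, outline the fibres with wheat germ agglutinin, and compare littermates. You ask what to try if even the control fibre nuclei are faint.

Your antibody, like that search list, may admit only part of what is there, leaving normal fibres looking deleted. You can lengthen a list, but an antibody has to be replaced.

In mouse heart, T6709 appears to follow Notch activation, and resting tissue can be nearly blank despite containing RBPJ. Reports are mixed, and I can only suspect the same of quiet skeletal muscle.

Before amplifying, therefore, stain adjacent control sections with T6709 and a total-RBPJ antibody, Cell Signaling's rabbit D10A4. Try the latter at 1:300 overnight at 4°C, after pH 9 retrieval. If it reveals nuclei that T6709 misses, use it to compare your genotypes.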